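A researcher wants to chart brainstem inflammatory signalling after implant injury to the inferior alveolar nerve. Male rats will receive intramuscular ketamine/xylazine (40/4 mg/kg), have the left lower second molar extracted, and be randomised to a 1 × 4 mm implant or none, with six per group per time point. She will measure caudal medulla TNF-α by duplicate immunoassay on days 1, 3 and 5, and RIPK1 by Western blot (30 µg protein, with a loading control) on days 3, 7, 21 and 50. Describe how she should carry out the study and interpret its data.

Extraction causes inflammation by itself, so the effect of implant injury is the difference from extraction-only rats killed on the same day. Ketamine can dampen cytokine production and central sensitisation, but a single dose is largely cleared within hours, sampling starts a day later, and both groups receive it. It should not distort the comparison.

Sampling is terminal, so each time point needs its own animals. Six distinct days with two groups of six require 72 rats, provided day 3 tissue serves both assays.

She should confirm surgical anaesthesia, extract the molar, allocate randomly and place implants to a consistent depth that reaches the nerve, with identical aftercare for both groups. On each sampling day she should rapidly dissect the same region of left caudal medulla, freeze it and homogenise it with protease inhibitors. Samples should be coded, with groups balanced across plates and gels. TNF-α duplicates should be averaged and expressed per milligram of protein, and RIPK1 bands measured in the linear range against the loading control.

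Each marker can then be analysed by two-way ANOVA for treatment and day, with the rat as the unit and corrected same-day comparisons. An earlier TNF-α rise would be consistent with signalling through RIPK1, although causation would need an inhibitor experiment. Higher levels in implanted rats should be read as a brainstem response to implant injury, with the sampled days showing its approximate onset, peak and persistence.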